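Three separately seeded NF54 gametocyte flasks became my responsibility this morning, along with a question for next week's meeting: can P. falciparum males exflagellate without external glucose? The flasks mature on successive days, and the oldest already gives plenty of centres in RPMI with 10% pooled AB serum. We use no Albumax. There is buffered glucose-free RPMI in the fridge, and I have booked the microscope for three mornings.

I should put 0.1% human serum in all the test washes and activation media. Our normal 10% would carry in about 500 µM glucose, enough for a full response. Leaving serum out would make even the glucose-fed cells unreliable from day to day, apparently because they need something else in it. At 0.1%, I add only about 5 µM, a twentieth of the half-maximal concentration.

I will make 20 mL of glucose-free medium containing 20 µL serum, divide it, and supplement half with 2 g/L glucose. Each sample gets three quick, equally timed washes in its own medium at 37°C, because ATP drops during starvation. Then I will activate with 100 µM xanthurenic acid at room temperature and count centres at 20 minutes, relative to the same flask in glucose and 10% serum. Cells that merely round up will not count.

Our pool may behave differently, so each flask also gets a serum titration from 10% through 0.1% to zero. I want a level that consistently matches the control with glucose and gives nothing without it.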